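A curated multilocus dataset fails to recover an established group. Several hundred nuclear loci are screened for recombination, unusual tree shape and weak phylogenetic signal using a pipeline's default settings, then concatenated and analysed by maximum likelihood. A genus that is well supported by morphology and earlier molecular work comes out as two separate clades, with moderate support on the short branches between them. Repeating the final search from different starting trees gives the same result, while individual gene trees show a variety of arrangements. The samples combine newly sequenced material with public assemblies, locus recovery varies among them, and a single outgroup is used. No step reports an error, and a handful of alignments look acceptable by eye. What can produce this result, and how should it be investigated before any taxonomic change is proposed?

My first suspects are misidentified or contaminated samples, paralogy and uneven recovery, although the split could be real. Investigate in this order:

1. Verify vouchers, barcodes and copy number, especially for public assemblies, and remove suspect sequences.
2. If clades track data source or completeness, reprocess uniformly and retain well-occupied loci.
3. Rerun with relaxed filters, since defaults can discard informative loci. If instead nearly everything passed a filter based on FastTree supports, which tend to run high, rescore with IQ-TREE's SH-aLRT and refilter, though this may not change the tree.
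4. Check whether the genus holds together unrooted. If so, add closer outgroups.
5. Run ASTRAL and concordance factors. Similar frequencies of the two minority arrangements suggest incomplete lineage sorting, while asymmetry warrants introgression tests.
6. Test constrained monophyly with an AU test under partitioned models, inspecting loci that dominate the likelihood difference.

Revise the taxonomy only if the split survives these checks and monophyly is rejected.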